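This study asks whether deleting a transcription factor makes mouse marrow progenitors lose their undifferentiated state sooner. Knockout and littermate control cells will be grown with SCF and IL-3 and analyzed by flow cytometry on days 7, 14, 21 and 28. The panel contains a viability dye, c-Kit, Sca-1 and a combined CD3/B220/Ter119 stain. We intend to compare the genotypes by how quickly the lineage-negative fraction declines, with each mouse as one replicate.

We will set every lineage boundary from an isotype tube prepared for that genotype and day. It will hold the entire panel, except that each lineage antibody will be replaced by a control of identical isotype, fluorochrome and concentration. The boundary will lie above its dim population, provisionally at the 99.5th percentile.

The reason is that mast cells, often absent at one week, can become the majority by three to four and bind antibodies nonspecifically. A fluorescence-minus-one (FMO) control cannot register binding by antibodies it lacks. Gating on it would turn mast cell accumulation into an apparent decline, and unequal accumulation into a false genotype effect.

Before the study, we will titrate heparin to the minimum that moves isotype staining close to the FMO while preserving true staining in fresh marrow. At each harvest, the full stain, FMO and isotype tube will be preincubated identically with heparin and Fc block. A further isotype tube will omit heparin. Isotype gating will stand even if heparin is unavailable.

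The panel will gain CD11b and Gr-1 to identify myeloid cells, and FcεRIα in a channel of its own to distinguish mast cells from c-Kit+Sca-1+ progenitors.

For quality control, we will tabulate the percentage of isotype events exceeding the FMO boundary, less the percentage of FMO events exceeding it. Where this is negligible, as expected on day 7, the FMO is adequate. Any excess should be largely FcεRIα-positive and heparin-sensitive, or we will investigate dead cells, antibody excess and compensation. We will also require fresh marrow positives to clear each boundary and will assess other dim channels with their own isotypes. These safeguards are needed because the evidence is qualitative, from a single culture system, and the settings are unvalidated.

Finally, we will plot FcεRIα-positive and FcεRIα-negative lineage-negative cells separately for each mouse. The genotype comparison will use the time course of the latter, which includes the progenitors, interpreted alongside the myeloid markers.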